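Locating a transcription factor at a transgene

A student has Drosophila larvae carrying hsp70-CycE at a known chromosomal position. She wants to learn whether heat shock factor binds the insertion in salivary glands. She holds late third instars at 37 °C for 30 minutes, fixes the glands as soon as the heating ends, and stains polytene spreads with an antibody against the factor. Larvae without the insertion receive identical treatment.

Such fluorescent bands arise when heat activates the factor and it gathers on heat shock promoters along the aligned chromatids. With this stock, 37 °C causes trouble when nuclei must later enter S phase together. They probably recover unevenly from blocked transcription, which is why synchronization calls for 35 °C. Here the glands are fixed before any recovery, and replication timing plays no part in the measurement. The student should keep her standard shock, confirm staining at the native hsp70 loci, and compare the insertion site between the two genotypes.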